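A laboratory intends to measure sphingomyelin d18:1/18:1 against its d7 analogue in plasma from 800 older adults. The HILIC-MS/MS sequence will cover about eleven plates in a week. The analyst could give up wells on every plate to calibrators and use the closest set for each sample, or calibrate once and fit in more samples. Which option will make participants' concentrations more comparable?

**1. Which option is better, and why?**

Calibrating on every plate is better. The slope for this lipid can drift over days even against its own deuterated analogue. When samples share the change, using the nearest curve can bring the coefficient of variation down by around half.

**2. Suppose the slope goes from 0.040 to 0.050 per µM, and samples respond likewise. What would a late 20 µM sample read?**

With a negligible intercept, its area ratio would be 20 × 0.050 = 1.0. The opening curve would return 1.0/0.040 = 25 µM, while the nearby curve would return 20 µM. Averaging all the curves would still leave late samples high relative to early ones.

**3. How should the analyst decide which curves to apply?**

She should space six quality controls through each plate and compare their area ratios with the slopes over time. Stability in both permits one curve for those plates on that instrument. Movement in the slopes alone calls for examining the calibrators. When both move together, she should assign every sample to its nearest curve in injection order.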